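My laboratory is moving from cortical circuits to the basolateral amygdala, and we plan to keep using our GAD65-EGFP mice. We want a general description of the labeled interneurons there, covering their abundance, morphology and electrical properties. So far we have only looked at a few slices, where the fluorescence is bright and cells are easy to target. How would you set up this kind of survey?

Begin by validating the reporter in the amygdala itself, because its cortical selectivity does not carry over. Expect around a third of green basolateral cells to be principal neurons. Pooling them would inflate interneuron counts and distort average properties. The evidence for that fraction is limited, so obtain your own.

1. Stain tissue from several animals for CaMKII together with interneuron markers, preferably backed by Slc17a7 and Gad1 in situ hybridization. The excitatory marker is essential, since principal neurons otherwise look like unclassified interneurons.

2. Compute p as excitatory green cells divided by green cells examined. For N interneurons, collect at least N/(1 − p) cells, or about 1.5N initially.

3. Fill each recorded neuron. Accept it as an interneuron on sparse spines and VGAT-positive boutons, and call it principal on CaMKII staining and densely spiny, pyramidal-like dendrites. Neither size nor spike shape is decisive.

4. Present interneurons, principal neurons and unresolved cells separately. Check your recorded excitatory share against p, and test whether including unresolved cells alters any conclusion.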